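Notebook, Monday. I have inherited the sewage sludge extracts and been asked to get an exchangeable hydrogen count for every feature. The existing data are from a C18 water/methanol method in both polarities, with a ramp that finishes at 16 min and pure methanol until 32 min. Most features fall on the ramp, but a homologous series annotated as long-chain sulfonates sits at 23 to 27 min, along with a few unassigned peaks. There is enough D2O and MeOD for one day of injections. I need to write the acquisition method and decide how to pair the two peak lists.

I should open the acquisition and matching windows for everything in the methanol hold at 14 min, two minutes before the ramp ends, and keep them open past each normal retention time.

My instinct was to put one tolerance around all the old times. That suits the ramp, where shifts are usually a few tenths of a minute. But those sulfonates have a polar head and a long apolar tail, and such compounds can leave the hold as much as 10 min early in deuterated eluents. I could spend all my solvent recording empty windows.

First I will sort the features by structure and by ramp or hold. Ramp features get ±0.4 min for now. Hold features get 14 to 29 min, including the unassigned ones, since I cannot tell which will move. I will look first for a cluster of sharper peaks at 16 to 19 min.

Next come the precursors. With n hydrogens on O, N or S, I add (n+1) × 1.00628 to the normal positive ion for [M+D]⁺ and (n−1) × 1.00628 to the normal negative ion for [M−D]⁻. I will isolate about 1 m/z and check that no apparent deuterium shift is really carbon-13, which is just 0.0029 Da lower. All of these go on inclusion lists, because I expect to lose about half the signal, although sharpened peaks may be taller.

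Before the extracts, I will run standards in both eluents, with late surfactants among them. The effect is known from only one laboratory and column type, and pKa arguments can predict the wrong direction. Plotting deuterated against normal retention will let me tighten each region separately.

Finally, each pair needs the right accurate mass, corresponding fragments and homologues that move consistently. Extra deuterium on a fragment may come from the collision cell. If the series disappears, I will search the earlier full scans before adding any run time.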